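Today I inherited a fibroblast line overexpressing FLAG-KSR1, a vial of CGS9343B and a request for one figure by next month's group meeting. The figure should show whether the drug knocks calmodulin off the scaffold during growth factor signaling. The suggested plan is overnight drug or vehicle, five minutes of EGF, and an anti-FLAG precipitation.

Before opening the vial, I need to see what EGF alone does to the complex. I will give serum-starved cells 100 ng/ml for 0, 1, 5 and 10 minutes, keeping 1 mM calcium in the lysis and wash buffers because chelation destroys binding.

I expect calmodulin to leave almost immediately. CGS9343B blocks that exit while sparing resting binding, so the suggested plan could make an antagonist look like glue. I cannot count on the lysate evening things out, since the contrast can last through precipitation.

My figure therefore needs vehicle and drug (40 μM, 16 hours), each with and without EGF, repeated independently three times. I will express calmodulin per precipitated KSR1 relative to resting vehicle, then take stimulated minus resting. Values near −1 for vehicle and 0 for drug would mean that release was prevented.

I will also check viability, inputs, MEK and ERK binding, and EGF receptor activation. Support for this behavior is limited to one drug and one overexpressing line, so I would want an unrelated antagonist and endogenous KSR1 before claiming more.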